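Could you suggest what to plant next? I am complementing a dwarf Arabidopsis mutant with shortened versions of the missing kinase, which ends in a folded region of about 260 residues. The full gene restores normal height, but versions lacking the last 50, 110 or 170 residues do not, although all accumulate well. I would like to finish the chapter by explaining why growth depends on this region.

First make lines lacking all 260 residues, with two or three endpoints around the predicted boundary. Each present version retains a broken piece of the fold, which could disable the kinase without lowering its abundance. Cutting further may restore growth, so you have not yet shown dependence.

Measure independent lines beside the mutant and the full-gene control, with enough plants to detect partial rescue. Reproducible rescue means the region is dispensable for that much growth under your conditions. Failure at every endpoint favors a requirement, especially if the remainder accumulates and folds.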